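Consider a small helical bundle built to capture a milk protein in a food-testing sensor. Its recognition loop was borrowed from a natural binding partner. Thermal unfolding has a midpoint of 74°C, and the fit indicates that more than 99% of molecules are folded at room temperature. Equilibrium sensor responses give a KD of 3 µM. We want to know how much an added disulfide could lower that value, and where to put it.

Let f be the fraction of unbound molecules shaped correctly for binding. Only these bind, so intrinsic KD = f[free bundle][free target]/[complex]. The titration counts every free bundle, giving apparent KD = intrinsic KD/f.

Equating f with the folded fraction predicts no gain. But folded molecules can have displaced helices. If f were 0.02, raising it to 0.6 would tighten binding thirtyfold.

Stiff helices transmit constraints, so a distant disulfide could raise f more than a nearby one. This model remains unproven. Test it by crosslinking the loop-bearing helices' far ends and comparing KD with the parent and with variants crosslinked near the loop.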